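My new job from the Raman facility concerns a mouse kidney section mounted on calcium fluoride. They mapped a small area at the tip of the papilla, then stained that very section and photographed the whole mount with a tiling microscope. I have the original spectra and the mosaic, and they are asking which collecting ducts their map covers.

The mosaic includes bare substrate, and mutual information (MI) between cluster labels would credit tissue lying on it, even with a background class. Wrong edges could win. So I'll identify background in both images, cluster the rest, and maximize restricted mutual information, MI + m·log(1−α) + b·log(1 + αm/b), which softly penalizes only tissue–background pairs. Here m and b are the fractions that are background in exactly one image and in both. I'll take α = 0.25, use one log base, and drop the last term at b = 0. Since this method comes from infrared work, I'll check the duct overlays.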